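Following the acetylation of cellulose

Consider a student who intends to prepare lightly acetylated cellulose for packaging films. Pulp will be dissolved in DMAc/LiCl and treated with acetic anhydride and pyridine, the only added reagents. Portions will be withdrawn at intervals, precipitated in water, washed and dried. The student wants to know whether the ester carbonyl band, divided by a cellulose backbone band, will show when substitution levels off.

An ester band reports substitution provided that the ester in the dried sample is attached to cellulose. That condition fails when dimethylaminoethyl methacrylate is polymerized with methylenebisacrylamide in this solvent at cellulose:monomer ratios of 1:3 or 1:5. Separate microgel particles then survive water washing and dominate the band, so the mixture must be diluted, centrifuged and filtered before precipitation.

The acetylation mixture contains neither a vinyl monomer nor a crosslinker. Nothing polymerizes, and no second ester-bearing polymer can form. Water converts leftover anhydride to acetic acid, which washes away with the pyridine, salt and solvent.

The ordinary workup is therefore appropriate. Precipitate each portion in excess water, wash until the washings are neutral and free of chloride, and dry to constant mass. Measure the acetate carbonyl near 1740 cm⁻¹ against the same backbone band each time, with consistent baselines. Standards of known substitution will convert these ratios to absolute values if required.

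The student should precipitate directly, plot the ratio against time and choose the shortest reaction that reaches the plateau.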